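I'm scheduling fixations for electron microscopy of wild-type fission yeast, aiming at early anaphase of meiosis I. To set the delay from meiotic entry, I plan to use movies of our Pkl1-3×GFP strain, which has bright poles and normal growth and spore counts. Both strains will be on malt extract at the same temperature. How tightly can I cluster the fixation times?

Before narrowing the window, consider that your clock contains a labelled component and your specimens don't. A label can obstruct a protein's work even when it sits in the right place. Tagging can even abolish activity: some light-driven ion pumps lose their current when directly fused to a fluorescent protein, possibly through obstruction or poor delivery to the cell surface.

Your bright poles likewise show location only. This fusion is known to prolong meiosis I metaphase, so your schedule would run late and could miss early anaphase in the wild type.

Despite normal growth and spores, Pkl1-3×GFP is partly defective in meiosis I, with short metaphase spindles and anaphase protrusions as well. Using a tubulin marker, film about twenty cells each with tagged and untagged Pkl1, every minute for three to four hours. Include mitoses on rich medium and on the mating pad to separate medium from division type. Time each phase separately, keep tagged data only for phases that agree, and set your fixation window from the spread of anaphase onset with untagged Pkl1.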